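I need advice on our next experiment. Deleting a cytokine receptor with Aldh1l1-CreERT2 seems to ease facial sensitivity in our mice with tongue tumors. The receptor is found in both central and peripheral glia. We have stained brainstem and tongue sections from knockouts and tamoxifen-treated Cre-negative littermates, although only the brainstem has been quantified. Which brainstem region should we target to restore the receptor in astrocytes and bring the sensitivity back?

Quantify the tongues before choosing an injection site. Tongue Schwann cells can express Aldh1l1, and your driver may have removed the receptor right beside the tumor, where a brainstem rescue would never restore it. Expect weaker nerve staining, though the precedent is limited to one protein.

Define glial regions with S100, subtract background, and compare genotypes using each animal's average. If staining is unchanged, test the nerves for recombination. Keep Schwann cells and ganglionic glia among your candidates, and use a second driver or local deletion to locate the effect before investing in rescue.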